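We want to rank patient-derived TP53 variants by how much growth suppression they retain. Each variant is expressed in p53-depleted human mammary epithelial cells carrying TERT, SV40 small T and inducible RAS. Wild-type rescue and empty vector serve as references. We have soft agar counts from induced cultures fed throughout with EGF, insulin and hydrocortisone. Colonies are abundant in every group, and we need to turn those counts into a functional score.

Suppose N plated cells form colonies with probability f without p53, and functional p53 blocks a fraction s of those colonies. The empty vector count is E = Nf, and the wild-type count is W = Nf(1 − s). For a variant count V, retained function is (E − V) ÷ (E − W).

The denominator equals Nfs, and s depends on the medium. Continuous EGF, insulin and hydrocortisone can permit growth despite p53, pushing s toward zero. The score then mostly amplifies noise, which no normalization can repair.

We must therefore raise s while preserving outgrowth. Wash the cells and plate with RAS inducer, excluding all three supplements from both agar layers and the overlay. Restore them after three days, continue feeding with inducer, and count around week three.

This schedule has support from only one mammary system, so first try both references with continuous and delayed supplements. Score variants only once W is reproducibly far below E. The ranking then describes suppression of colony formation after transient deprivation.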